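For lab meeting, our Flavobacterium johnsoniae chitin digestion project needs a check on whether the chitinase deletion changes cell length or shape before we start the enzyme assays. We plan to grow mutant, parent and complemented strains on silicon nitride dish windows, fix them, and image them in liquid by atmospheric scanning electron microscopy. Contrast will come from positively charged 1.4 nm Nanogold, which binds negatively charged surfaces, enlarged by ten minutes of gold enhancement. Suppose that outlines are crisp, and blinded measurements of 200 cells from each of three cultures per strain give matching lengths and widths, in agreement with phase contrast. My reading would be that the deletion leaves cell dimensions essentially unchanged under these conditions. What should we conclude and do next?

What could make different cells look the same size here? I start with the gold, because enhancement deposits metal and can broaden an outline. A similar coat on every strain would shift the absolute dimensions while preserving the differences. To conceal a real change, the mutant's coat would have to differ by just the compensating amount. Phase contrast involves no gold and agrees, so I can drop that explanation.

The deletion might alter surface charge and hence labelling, leaving an unusual subset of cells invisible. Yet the outlines are crisp, and poorly labelled cells would still appear under phase contrast. Staining intensity might matter for a claim about surface composition, but I am only measuring boundaries.

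Next I wonder about the window. This microscope sees best close to the membrane, so tilted cells could appear short, and attachment could favour some cells over others. I know that this organism's chitinase and gliding adhesins share a secretion system, but removing one cargo is not the same as disabling that machinery. Nothing stated suggests an attachment defect, and the optical agreement gives me no reason to suspect truncated outlines. Fixation could shrink cells slightly, but all strains receive it, and imaging in liquid avoids drying distortion.

Is the sampling adequate? The independent replicates are the three cultures per strain, each measured well with 200 cells, and blinding guards against biased measurement. That cannot exclude a tiny shift, but matching results across cultures are enough for a claim of essentially unchanged dimensions. The complemented strain matches too, as expected when there is no defect to rescue.

Finally, a mutant unable to digest chitin might starve and change shape if chitin were its only food. That would be a question about a particular growth condition, and the proposed reading already limits itself to the conditions tested.

None of these objections holds up well enough to warrant another experiment. I am confident in reporting that the deletion leaves cell length and shape essentially unchanged under these conditions, and I would start the enzyme assays as planned.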